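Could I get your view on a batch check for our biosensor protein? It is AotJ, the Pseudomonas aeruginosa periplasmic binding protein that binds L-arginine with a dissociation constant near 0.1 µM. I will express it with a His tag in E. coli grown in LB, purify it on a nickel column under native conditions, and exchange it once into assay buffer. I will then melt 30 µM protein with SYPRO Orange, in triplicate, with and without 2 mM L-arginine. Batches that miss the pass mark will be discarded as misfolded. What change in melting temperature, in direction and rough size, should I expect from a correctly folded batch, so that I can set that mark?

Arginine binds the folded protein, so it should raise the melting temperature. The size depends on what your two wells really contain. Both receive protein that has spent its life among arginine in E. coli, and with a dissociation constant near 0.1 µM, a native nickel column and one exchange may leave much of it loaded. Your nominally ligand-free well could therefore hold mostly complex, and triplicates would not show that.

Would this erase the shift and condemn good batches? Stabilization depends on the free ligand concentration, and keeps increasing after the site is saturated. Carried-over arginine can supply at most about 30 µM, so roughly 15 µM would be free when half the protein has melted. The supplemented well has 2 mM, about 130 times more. This comparison assumes that the melt follows the free arginine concentration, with binding and unfolding both at equilibrium. Is that secure enough to throw batches away on? Dye melts are often irreversible, and you have no measurement showing that loaded AotJ responds to more ligand.

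Theory would still favor a clear rise, and gives no warning of how completely it can vanish. There is experimental evidence with this kind of binding protein that a routine preparation can appear not to bind at all, yet shift by some 10 °C once thoroughly dialyzed. Occupied sites are the probable cause, although that is unproven and how often it happens is uncertain. You can see whether it applies by repeating the paired melt on a dialyzed portion of your first batch.

Expect possibly no shift from correctly folded protein prepared as you describe, so any pass mark risks rejecting good batches. Strip the protein first by four consecutive dialyses with strong agitation. Only then expect an increase of roughly 10 °C, and place your mark comfortably below the rise that stripped batches actually give.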